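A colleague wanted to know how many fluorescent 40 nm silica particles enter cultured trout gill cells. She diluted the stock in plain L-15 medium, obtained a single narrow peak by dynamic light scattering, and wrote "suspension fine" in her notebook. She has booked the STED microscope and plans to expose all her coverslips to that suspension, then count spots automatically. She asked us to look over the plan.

The medium needs changing. Without serum, silica can form micrometre-sized agglomerates on cell membranes, which light scattering of the suspension never sees. These saturate the STED detectors and leave no intensity dips for segmentation to split, while reducing excitation hides single particles. She should dilute the stock freshly into medium containing 10% fetal bovine serum, expose one coverslip, wash twice, fix and image it. Gill cells may behave differently from mammalian cells, so that image decides the matter. Discrete spots mean she can proceed, and surface clumps call for a lower dose.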